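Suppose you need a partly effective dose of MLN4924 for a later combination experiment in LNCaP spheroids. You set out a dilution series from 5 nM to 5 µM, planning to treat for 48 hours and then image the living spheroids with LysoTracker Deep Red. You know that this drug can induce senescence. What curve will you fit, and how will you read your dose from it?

Many of you will sketch a rising curve, because senescent cells expand their lysosomes. That reasoning is sound once senescence has developed. In this two-day experiment, though, the total fluorescence goes down, closely following ATP, and the decline is half complete at around 70 nM. Search only for an increase and you'll call an active drug inactive.

So, when treatment ends, give the spheroids 20 nM dye for roughly 8 hours. Sum the fluorescence over each one, divide by the vehicle value, and fit the decrease. Keep average brightness apart from that sum. The sum depends on size, which also means it can drop without any cells dying. On your first plate, record area too, and finish by measuring ATP in the very same wells.

Can you count on this every time? You can expect it for this drug, line and duration. Stretch the exposure to a week, and agreement is an open question.

If fluorescence per unit ATP changes across your doses, switch readouts and look for senescence or lysosomal changes. Otherwise, take the midpoint of the falling curve as your working dose.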